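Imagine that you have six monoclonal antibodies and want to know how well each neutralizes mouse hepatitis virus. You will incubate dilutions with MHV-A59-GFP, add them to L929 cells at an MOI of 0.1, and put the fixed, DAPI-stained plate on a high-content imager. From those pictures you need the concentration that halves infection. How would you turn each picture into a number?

Most of you would count green cells. But switch to the DAPI channel, and you may find a knot of nuclei where the green channel shows nothing. Some syncytia in this infection look like that, and GFP scoring calls them uninfected. We suspect that dying cells lose their GFP. We have pictures rather than counts, so you must find out how much it matters on your plate.

Fix near the GFP peak, at about 20 to 24 hours, because death rises quickly afterward. Confirm that window with a GFP and Annexin V time course. Then have the software find syncytia from nuclei alone, as unusually tight clusters spanning more than 40 μm. Check the outlines by eye, expect few in uninfected wells, and make sure 10 μM remdesivir drives the count down.

Now compare dark clusters in infected and equally crowded uninfected wells, preferably with an antigen stain. Equal numbers mean you should retune. If they're rare, calculate neutralization from GFP and nuclear counts. If they're abundant and tied to infection, present syncytium counts with GFP area and cell number for every antibody.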